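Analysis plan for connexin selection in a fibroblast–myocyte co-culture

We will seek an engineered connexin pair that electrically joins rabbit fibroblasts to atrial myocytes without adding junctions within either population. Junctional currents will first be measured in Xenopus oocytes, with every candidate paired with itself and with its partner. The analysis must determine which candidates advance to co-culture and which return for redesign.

No candidate will be rejected solely for self-coupling in oocytes, which can occur without detectable self-coupling in mammalian cells. Such candidates will be patched in Cx43/Cx45 double-knockout HEK293FT cells at the expression planned for co-culture, using about ten pairs per condition and uniform labelling and selection of transfected pairs. Self, partner and Cx36 currents will each be compared with untransfected knockouts by one-tailed rank-sum tests, corrected for false discovery rate. Provided that partner and Cx36 pairs couple, candidates whose self-pairs remain at background will advance, and those above it will be redesigned.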